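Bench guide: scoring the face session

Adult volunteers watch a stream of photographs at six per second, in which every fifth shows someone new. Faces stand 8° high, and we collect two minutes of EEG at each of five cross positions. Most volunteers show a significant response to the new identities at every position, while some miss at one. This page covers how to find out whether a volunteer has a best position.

1. Confirm face height. Near 3°, weak responses leave only about one adult in seven significant at all five positions, with no clear loss of fixation differences. Our 8° faces are past the plateau beginning near 6.7°, so score normally.
2. Flag baseline-corrected amplitudes more than 2.5 scaled median absolute deviations above the volunteer's median, since an isolated miss establishes no preference.
3. Record flagged volunteers again, because noise can mimic a preference.
4. For single-position follow-ups, keep the size and fixate just below the nasion, a sensible but provisional default.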